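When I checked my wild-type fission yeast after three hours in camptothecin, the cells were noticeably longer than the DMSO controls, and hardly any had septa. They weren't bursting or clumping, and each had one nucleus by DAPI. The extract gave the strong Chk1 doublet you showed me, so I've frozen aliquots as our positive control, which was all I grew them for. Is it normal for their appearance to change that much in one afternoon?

Yes, that's normal, and it's just what wild-type fission yeast should look like after three hours in camptothecin. The drug traps topoisomerase I on DNA, replication forks break when they meet it, and the resulting damage activates Chk1, which holds the cells in G2.

Your observations all fit that arrest:

1. The cells are longer because they keep growing at their tips while mitosis is delayed. Three hours is roughly a whole generation in rich medium at 30°C, so they have time to grow well beyond their usual division length of about 14 µm.
2. Septa are scarce because cells that had already entered mitosis finished dividing, and few have followed them. A growing control usually has around 10 to 15% septated cells.
3. Each cell has one nucleus because it is waiting to enter mitosis. A checkpoint mutant would stay shorter and keep dividing despite the damage.
4. The upper band of the doublet is Chk1 phosphorylated by Rad3, which is the biochemical side of the same response.

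There's no need to repeat anything, and your aliquots should make a good positive control. Keep them at −80°C, or −20°C if they're already boiled in sample buffer, and thaw one at a time to preserve the shifted band. Note the drug concentration, treatment time and gel conditions so that you can reproduce the doublet. When you need another batch, look for this elongation before harvesting, since it's a quick way to confirm that the drug has worked.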